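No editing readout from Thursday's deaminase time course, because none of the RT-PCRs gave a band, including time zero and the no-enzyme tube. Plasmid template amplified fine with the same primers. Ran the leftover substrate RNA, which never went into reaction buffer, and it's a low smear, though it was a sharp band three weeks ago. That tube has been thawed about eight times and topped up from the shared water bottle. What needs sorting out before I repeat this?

You need fresh substrate RNA and clean water. The stock is degraded, and since it never saw reaction buffer or enzyme, that is enough to explain every blank lane. The plasmid result shows that the primers and PCR work, and Thursday's run tells you nothing about the deaminase.

The likeliest cause is RNase from the shared water, followed by contamination from repeatedly opening the tube. Eight thaws alone rarely turn clean RNA into a smear, though each gives any RNase time to work. Discard the tube and replace anything made with that water, including reaction buffer and RT primer dilutions.

Use an untouched aliquot if you have one, or transcribe or order more. DNase-treat transcribed RNA, because leftover template amplifies as unedited sequence and lowers apparent editing. Clean it up, elute in newly opened nuclease-free water, and confirm a sharp band on a denaturing gel. Store single-use aliquots at −80°C, and never top them up.

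Before the full time course, incubate about 200 ng of the new RNA in each of clean water, fresh reaction buffer, and buffer plus enzyme, at 37°C for your longest time point. Run these beside an aliquot kept on ice. A smear with buffer alone means remaking the buffer, while a smear only with enzyme points to RNase in the prep. In that case, try RNase inhibitor at about 1 unit per microlitre, and repurify if that fails. An extra tube with the shared water will tell you whether to warn the lab.

Also take the intact RNA through RT-PCR with and without reverse transcriptase, since the plasmid didn't test that step. If good RNA gives no band, replace the RT reagents and check that the RT primer is antisense to the transcript. Once you get a band only with reverse transcriptase, repeat the time course with inhibitor in every tube.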